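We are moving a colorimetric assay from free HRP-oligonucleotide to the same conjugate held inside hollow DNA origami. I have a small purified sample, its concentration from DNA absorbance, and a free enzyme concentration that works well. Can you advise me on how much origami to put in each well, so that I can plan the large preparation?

Let measured activity decide, since equal molarity need not give equal colour. Acidic assays with open tubes can lose around four-fifths of the oPD rate and more with TMB, yet well-loaded closed cages can multiply ABTS turnover nearly tenfold at pH 7.5. Experience differs between labs for untested reasons, so assume neither.

Titrate your sample from 0.1 to 40 times the working concentration alongside free conjugate, using your own substrate and buffer. Divide origami's blank-corrected initial rate per mole by the conjugate's, then divide your working concentration by that ratio.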